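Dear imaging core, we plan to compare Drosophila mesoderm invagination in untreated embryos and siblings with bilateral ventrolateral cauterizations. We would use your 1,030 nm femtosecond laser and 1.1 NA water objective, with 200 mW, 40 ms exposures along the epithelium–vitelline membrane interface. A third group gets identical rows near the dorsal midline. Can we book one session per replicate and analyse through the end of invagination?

General laser injury would be most people's concern, but your dorsal group controls for that.

Your analysis window does rely on a bond surviving a sustained pull, and layers that are poorly joined separate under load. Silicone cured before being laminated onto a skin patch can stay behind on peeling, probably because it never wetted the layer beneath. Likewise, cauterizing 2–5 μm below the tissue surface gives anchors that hold briefly and then let go, so late frames would show freed tissue.

That weakness requires a focus inside the cells, however, and yours is at the interface. With these optics and at this stage, that is the placement that lasts through invagination. Book one session per replicate with all three groups, keep your settings, and run the usual kymographs and analysis over the whole period.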